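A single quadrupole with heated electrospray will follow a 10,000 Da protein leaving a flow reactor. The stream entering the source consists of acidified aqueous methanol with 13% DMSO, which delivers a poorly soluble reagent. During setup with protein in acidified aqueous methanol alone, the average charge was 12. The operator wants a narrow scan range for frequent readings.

An ion carrying z protons weighs M + 1.007z, so it appears at M/z + 1.007. Solvent influences z. Despite its low volatility, DMSO at 10–15% can reduce average charge to about 0.85–0.9 of its original value, even in acid.

Thus 12 becomes roughly 10–11, and the centre moves from m/z 834 to about 910–1001. The setup range could miss the strongest ions.

This factor is empirical and not found everywhere. Scan a control widely in the actual reactor solvent at final settings, then bracket the adjacent states with the greatest summed intensity.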